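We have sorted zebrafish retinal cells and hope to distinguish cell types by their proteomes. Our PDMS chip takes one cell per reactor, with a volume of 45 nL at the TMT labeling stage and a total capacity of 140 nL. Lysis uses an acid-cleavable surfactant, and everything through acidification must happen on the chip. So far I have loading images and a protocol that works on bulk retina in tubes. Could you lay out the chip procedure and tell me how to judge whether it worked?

Every reporter signal depends on peptides getting out of a PDMS reactor, and the normal tube chemistry can interfere with that. Hydroxylamine followed by formic acid can darken the channels and raise bubbles that shift liquid or stop flow. Your essential change is to quench with Tris, which avoids this even in triethylammonium bicarbonate (TEAB) buffer.

1. Treat the channels for an hour with 0.01% dodecyl maltoside, then rinse and dry them. An albumin coating would compete for tag and could cut identifications about tenfold.
2. Lyse and digest with protease inhibitors left out, so that cleavage is more complete.
3. Make up TMT in 10% acetonitrile with 100 mM TEAB at the last moment, and label for an hour. Pure acetonitrile would be lost through the polymer.
4. Deliver 15 nL of 200 mM Tris, pH 8, for 50 mM final, and shake for another hour. After only 15 minutes, the reactor might not even be mixed.
5. Deliver 60 nL of 10% formic acid, for 5% final, and incubate for 55 minutes at 40 °C. The resulting 120 nL fits your reactors.
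6. Collect the pool and desalt it on C18.

To rescale an addition, multiply the volume present by the target concentration and divide by the difference between stock and target.

Before using cells, image a reagent blank at every stage. Acid should cause no loss of clarity. If you see gas or darkening, repeat once without quencher and once without TEAB before touching the pressure. Test the quench by adding untagged peptide after step 4, and lengthen or strengthen it if that peptide becomes labeled. In your search, set TMT as variable and tally complete labeling separately from partial labeling.

These checks matter because the evidence is visual and comes from a single platform. Peptide losses have not been measured, and the Tris recipe may leave room for improvement.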